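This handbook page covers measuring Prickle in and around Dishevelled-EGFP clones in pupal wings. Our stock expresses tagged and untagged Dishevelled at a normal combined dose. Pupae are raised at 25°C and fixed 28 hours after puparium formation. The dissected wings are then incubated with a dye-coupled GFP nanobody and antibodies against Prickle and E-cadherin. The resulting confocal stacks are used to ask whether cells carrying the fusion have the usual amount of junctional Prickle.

1. Check when the nanobody meets its target. In living tissue, a nanobody that pulls a scaffold away can release partners despite an untagged pool, and the release can be brief and reach neighboring cells. Here it is a stain applied after fixation, when the proteins are already crosslinked. One age and a standard comparison within each wing are therefore enough.

2. Image the clone and surrounding tissue together without saturating the detector, so that their intensities are comparable.

3. Draw junction masks from E-cadherin, because masks drawn from Prickle would favor its brightest patches.

4. Subtract background and measure mean junctional Prickle inside the clone and in nearby untagged cells. These cells make a good reference because they share the clone's age and staining conditions. Omit junctions on the clone border, since both genotypes contribute to them.

5. Divide the inside mean by the outside mean for each wing, using one wing per pupa to keep replicates independent. Report the average ratio and its confidence interval. A narrow interval around one indicates normal junctional levels.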